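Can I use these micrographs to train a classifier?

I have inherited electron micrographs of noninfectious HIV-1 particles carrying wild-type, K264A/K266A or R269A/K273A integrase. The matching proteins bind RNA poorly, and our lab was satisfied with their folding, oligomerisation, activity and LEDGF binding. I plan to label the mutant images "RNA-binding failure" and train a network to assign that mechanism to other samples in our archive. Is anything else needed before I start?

Best answer: Change the label to "C-terminal surface disrupted". The residues mutated in your training set also bind the Rpt1 domain of the host protein INI1/SMARCB1, and both double mutants weaken INI1 and RNA binding about equally. Your network would repeat a mechanistic claim that the images cannot support. None of your controls would catch this. LEDGF, for instance, binds a different site.

To find out whether any mutant deserves the RNA label, keep those controls and do the following.

1. Make His-SUMO-INI1(183–304). Avoid 183–265, which contains Rpt1 but binds poorly.
2. Run side-by-side Alpha assays of the GST-tagged integrase C-terminal domain against this fragment and biotinylated TAR RNA. Titrate wild type first so you can work below saturation. Stay near 100 mM NaCl, since 500 mM weakens RNA binding while sparing INI1.
3. Express each result as (mutant − background)/(wild type − background). Add W235F as a control that keeps both partners and W235E as one that loses both.
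4. On the wild-type domain, compete each partner with the other and fit four-parameter curves. Look for similar IC50 values and little effect from an unrelated stem-loop. These values are assay-dependent, so don't quote them as affinities.
5. Check full-length integrase by pull-down or co-immunoprecipitation. If stored particles remain, blot equal amounts for INI1. W235E and R228A fail to incorporate it.

The RNA label requires lost RNA binding with near-normal INI1 binding, judged against replicate scatter and W235F. Expect neither of yours to qualify. The full-length check matters especially for K264A/K266A, whose INI1 defect is known only from the isolated domain.

Images of INI1-depleted samples won't rescue the labels, because depletion impairs particle production. Which partner drives maturation remains open, so your classifier can report a morphology, but it cannot name the cause.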